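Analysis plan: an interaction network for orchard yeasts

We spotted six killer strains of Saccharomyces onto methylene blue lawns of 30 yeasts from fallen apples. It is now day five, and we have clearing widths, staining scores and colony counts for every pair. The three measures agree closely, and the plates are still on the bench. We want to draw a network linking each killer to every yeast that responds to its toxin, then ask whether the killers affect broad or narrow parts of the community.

The network depends on its missing links being real. All three existing measures detect inhibition or death, so all can miss a yeast that survives and later forms a white, raised halo rich in elongated cells. Omitting such links would make killers look too specialized. We will therefore complete these steps first.

1. We will keep the plates and score white or raised rings separately, since they resemble heavy growth. Halo timing is poorly established, so a known halo-forming pair will set the endpoint. Failing that, we will use an untested schedule of readings every two days for two weeks.
2. We will repeat the spots beside toxin-free controls, preferably each killer's cured derivative. Satellite carriers will be grown on rich medium with about 5 µM cycloheximide, then checked for loss of both satellite double-stranded RNA and killing on a sensitive lawn. Chromosomal toxin genes cannot be cured.
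3. We will suspend lawn cells in buffered saline from each ring, or beside the spot if no ring forms, and also from distant lawn and beside the control. Using a counting chamber and a fixed shape criterion, we will divide elongated cells by normal cells.
4. We will adjust suspensions to 1,000 cells/mL, plate 100 µL and count colonies after three days. Relative viability is the halo count divided by the distant-lawn count. Halos can also accompany killing.
5. We will compare about ten independent replicates, using Welch's t-test when variances differ.

The network will have separate layers for inhibition, death and shape. Because nitrogen starvation, carbon source and temperature also cause elongation, a halo earns a link only if the matched control lacks it. Even then, curing shows satellite dependence without proving that toxin alone suffices.

Pairs negative throughout, with working controls, will be coded "no response detected." Unfinished negatives will remain "no killing detected; morphology not assessed." Evidence for halos comes from very few strains, so we cannot predict how many links will change.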